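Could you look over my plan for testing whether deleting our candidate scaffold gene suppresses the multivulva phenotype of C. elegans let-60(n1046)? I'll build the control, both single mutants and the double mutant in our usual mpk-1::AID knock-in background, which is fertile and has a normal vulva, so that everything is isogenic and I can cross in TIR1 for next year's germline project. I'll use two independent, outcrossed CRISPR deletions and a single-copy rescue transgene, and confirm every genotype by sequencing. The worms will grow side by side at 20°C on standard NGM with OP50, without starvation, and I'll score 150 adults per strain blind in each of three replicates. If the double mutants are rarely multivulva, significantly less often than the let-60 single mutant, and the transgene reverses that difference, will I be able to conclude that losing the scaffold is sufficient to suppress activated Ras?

Your controls tie the effect to the scaffold very well. Two outcrossed deletions and a rescue make an off-target mutation an unlikely explanation, and growing fed worms side by side takes care of temperature and starvation, both of which can shift vulval induction. With blind scoring of that many adults, I would believe the difference.

The harder word is "sufficient", because every strain also carries an altered MPK-1, the kinase through which Ras induces the vulva. Without TIR1, I'm not worried about auxin-independent degradation by that system. But the tag itself could lower the kinase's abundance or activity, or weaken its contact with a partner.

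Fertility and a normal vulva don't exclude that. Normal induction has signal to spare, whereas the extra induction in n1046 is sensitive to modest reductions downstream. Indeed, you may be hoping for just that behaviour from your scaffold deletion: little effect alone, but a large one with activated Ras.

Suppose, then, that the tag removes some signal and the deletion removes some more. Your let-60 strain could remain multivulva, the double could fall below the threshold, and the transgene could lift it back. You would get every result you predict, even if the deletion did little in a worm with normal MPK-1. Isogenic strains can't reveal this, since they all share the tag. Even the usual multivulva frequency in your let-60 strain would be only partly reassuring, because the tagged kinase might falter only when its scaffold is gone.

The tag may well be harmless, but I'm sure this design can't show it. As planned, you could conclude only that losing the scaffold suppresses activated Ras in the mpk-1::AID background. And the tag is there for next year's convenience, so this experiment gains nothing from it.

Build the strains in N2 with untagged mpk-1, and keep the rest of the plan. If suppression and rescue hold there, you can say that losing the scaffold is sufficient to suppress the n1046 multivulva phenotype.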